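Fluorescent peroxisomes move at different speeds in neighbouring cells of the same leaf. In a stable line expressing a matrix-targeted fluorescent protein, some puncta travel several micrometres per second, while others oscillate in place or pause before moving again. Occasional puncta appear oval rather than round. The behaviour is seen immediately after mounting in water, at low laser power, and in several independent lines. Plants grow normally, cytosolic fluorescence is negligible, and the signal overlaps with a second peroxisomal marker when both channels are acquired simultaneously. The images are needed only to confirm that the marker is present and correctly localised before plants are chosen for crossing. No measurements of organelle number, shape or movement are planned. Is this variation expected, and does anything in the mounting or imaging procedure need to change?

Yes, this variation is expected, and nothing in your mounting or imaging needs to change. Plant peroxisomes are carried along actin filaments by myosins, and they alternate between runs of several micrometres per second, pauses and oscillation in place. Neighbouring cells often differ in streaming activity. Oval profiles are also normal, and a moving organelle can look slightly stretched during a scan.

You already have the evidence that matters. Overlap with a second marker identifies the puncta as peroxisomes, negligible cytosolic fluorescence indicates efficient import, and the same pattern appears in several independent, healthy lines. Keep mounting in water, using low laser power and acquiring both channels simultaneously, which prevents movement from separating the signals.

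Go ahead and choose plants with clear, easily detected puncta, saving one representative image of each with its line and plant number. If the other parent is unmarked, use the marker line as the pollen donor, so that fluorescence in the F1 confirms that the cross worked.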